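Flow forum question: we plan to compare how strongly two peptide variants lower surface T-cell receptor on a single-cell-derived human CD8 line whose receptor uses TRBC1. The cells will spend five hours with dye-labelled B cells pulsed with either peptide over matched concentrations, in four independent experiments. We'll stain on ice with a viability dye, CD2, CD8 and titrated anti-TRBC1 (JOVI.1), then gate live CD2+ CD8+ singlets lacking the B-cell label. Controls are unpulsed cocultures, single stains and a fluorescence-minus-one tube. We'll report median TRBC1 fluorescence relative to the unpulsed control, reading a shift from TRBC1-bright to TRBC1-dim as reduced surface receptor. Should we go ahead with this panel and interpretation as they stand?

To read dimmer TRBC1 as less receptor, we need the antibody to report receptor number and the gate to sample comparable T cells in every tube. In a mixed population, a shift could reflect enrichment of TRBC2 cells, but our line is clonal and will not switch constant regions. There is no anti-CD3 or multimer in the panel to obstruct JOVI.1, and the peptides engage the variable domains, away from its epitope. Staining on ice limits antibody-driven internalization, while the single stains and fluorescence-minus-one tube cover spillover.

The gate deserves more thought. CD8 can fall with activation, but should ordinarily remain clearly positive at five hours, and CD2 gives us an independent marker. The B-cell exclusion is more vulnerable. Suppose the stronger peptide holds more T cells in conjugates, or makes them pull more labelled membrane off their targets. We could then discard the very cells that lost most receptor, making the stronger peptide look weaker. Unpulsed controls would not reveal this, and four experiments would simply repeat it.

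How much of that survives ordinary handling? T cells that acquire membrane fragments are generally far dimmer than whole labelled B cells, and a cytoplasmic dye transfers little, so the populations should remain separable. Conjugates depend heavily on integrins, which need divalent cations, so most come apart with chelation and pipetting. Neither problem calls for different antibodies or another experiment.

We can therefore go ahead with the panel and interpretation, resuspending thoroughly in cold EDTA-containing buffer and placing the dye boundary to exclude bright B cells while retaining dye-dim T cells. Handled that way, there is little risk that a fall in median TRBC1 reflects anything other than reduced surface receptor.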